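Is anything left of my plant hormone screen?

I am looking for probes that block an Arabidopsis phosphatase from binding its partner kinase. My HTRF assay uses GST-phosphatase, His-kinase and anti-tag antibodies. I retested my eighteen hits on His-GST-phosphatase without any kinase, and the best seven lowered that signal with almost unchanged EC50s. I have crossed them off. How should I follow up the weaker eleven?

Your retest protein still contains the phosphatase, which is the very thing you hope your compounds bind. Put those seven back on the list. One binding event could lower both signals, so matching EC50s do not establish an artefact.

It is tempting to assume that two tags on one chain must stay close whatever binds. However, GST dimerises, so some energy transfer may occur between molecules, and a ligand could alter their association. That explanation is plausible but unproven. Here is how to sort all eighteen.

1. Prepare His-GST with no phosphatase attached. Titrate His-GST-phosphatase until its signal matches your primary assay. Use His-GST at the same concentration, with the same antibodies and buffer, so that dimerisation is comparable.

2. Run dilution series against the protein pair and both controls. Calculate R = 10,000 × emission at 665 nm / emission at 620 nm, then percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Check the 620 nm channel for quenching or compound fluorescence.

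3. Let His-GST decide the rejections. Drop anything that inhibits it at concentrations comparable to the primary assay. Compounds that spare it but inhibit His-GST-phosphatase are candidate phosphatase binders. Compounds flat in both also stay, with their binding site unknown.

4. Test both surviving groups against GST-free phosphatase by thermophoresis or SPR.

5. Check disruption of the native complex by co-immunoprecipitation, dividing recovered partner by recovered bait. Then test the target's activity in plant cells.

The evidence for this pattern is thin, and a compound that aggregates or unfolds the phosphatase could look the same, so you need steps 4 and 5 before claiming specific inhibition. If you can run only one plate this week, make it the His-GST plate, and keep all seven until you have read it.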